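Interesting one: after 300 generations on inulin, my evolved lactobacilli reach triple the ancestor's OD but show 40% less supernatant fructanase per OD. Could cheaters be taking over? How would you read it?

Cheaters are possible, but I'd first read this as better use of inulin. Triple the OD at 60% of the activity per OD means 1.8 times more activity per millilitre. I'd consider these explanations, in order:

1. The cells gain more biomass per unit of enzyme, perhaps through better uptake or acid tolerance. Endpoint ratios also confound growth phases, so compare activity, pH and residual fructan along both growth curves, and confirm OD against dry weight.

2. Activity levels off with density, perhaps because released sugars repress expression, so better growth alone lowers activity per OD. To see whether your fructanase does this, grow both populations to overlapping final ODs by varying yeast extract, keeping inulin and harvest time fixed. If activity against OD follows one shared curve, density could explain the drop.

3. More enzyme stays on the cells. Some lactobacilli anchor their fructanase to the wall, so assay washed cells and whole culture alongside supernatant. Unchanged total activity per biomass would point to retention. Buffer everything to about pH 5.5 and include blanks without substrate, since the cultures will differ in acid and leftover sugar.

4. Low producers have spread. Pick about 48 colonies from glucose MRS and test each for growth and activity on inulin. A similar shift in all clones suggests general adaptation, while a mix of producers and poorly growing nonproducers gives you candidate cheaters.

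I'd run the fraction assay while the colonies grow. If candidates appear, compete them against a producer at starting frequencies of 10%, 50% and 90%. Cheaters should grow poorly alone, gain when rare and lower the yield when common. Frozen intermediate generations would then show whether they are taking over.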